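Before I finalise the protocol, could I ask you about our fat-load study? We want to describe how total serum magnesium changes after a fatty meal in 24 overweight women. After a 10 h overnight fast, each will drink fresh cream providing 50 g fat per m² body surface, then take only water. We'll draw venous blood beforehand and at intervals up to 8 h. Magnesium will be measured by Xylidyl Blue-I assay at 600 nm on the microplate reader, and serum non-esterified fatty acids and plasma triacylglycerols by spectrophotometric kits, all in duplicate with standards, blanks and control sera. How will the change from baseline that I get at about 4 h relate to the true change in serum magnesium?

The true change is likely to be small. Roughly 90 g of fat means about 250 mL of cream, containing under 1 mmol of magnesium. Partial absorption into some 15 L of extracellular fluid would add at most about 0.02 mmol/L to a baseline near 0.85. Redistribution and daily variation might contribute a few hundredths more in either direction.

At 4 h, however, triacylglycerols will be near their peak, perhaps 1–2 mmol/L above baseline, and the serum will be cloudy. Xylidyl Blue's magnesium complex absorbs near 520 nm, whereas 600 nm follows the disappearance of free dye. Extra absorbance from chylomicron scattering therefore reads as less magnesium. At a typical hundredfold dilution, magnesium might produce an absorbance change of roughly 0.15–0.2, against 0.005–0.02 from turbidity. That implies an apparent loss of roughly 3–10%, enough to rival or exceed the true change. Clearing detergents could reduce it, but reagent blanks and ordinary control sera will not reveal it.

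Non-esterified fatty acids may also rise by a few tenths of a millimole per litre and bind magnesium in the alkaline reagent. At two fatty acids per ion, the ceiling is roughly 0.1–0.2 mmol/L. Albumin binding and excess dye should keep the actual loss well below that, but any contribution again lowers the reading while leaving the magnesium in the sample.

The measured change at 4 h will therefore probably be more negative than the true change, and could show a fall that tracks the lipids even if total magnesium is constant. Its exact size depends on the kit and needs testing. Total magnesium should be measured by ICP-MS or atomic absorption, at least in paired baseline and peak samples. Sample blanking or removing chylomicrons by high-speed centrifugation addresses turbidity, but may leave fatty acid interference.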